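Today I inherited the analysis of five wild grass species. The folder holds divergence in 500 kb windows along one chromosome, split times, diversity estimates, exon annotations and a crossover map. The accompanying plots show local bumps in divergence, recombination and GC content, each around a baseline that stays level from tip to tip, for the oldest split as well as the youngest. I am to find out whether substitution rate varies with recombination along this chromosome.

Divergence contains both diversity inherited from the ancestor and substitutions gained since the split, and only the substitutions accumulate with time. For recombination r, substitution rate k and split time T, that gives me Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r).

Can I pool all the windows? Pooling misleads when the ends recombine heavily and also substitute faster, because they can make the total covariance positive while the interior is negative. I would then see divergence curling upward at the tips, more strongly for older splits, and would analyse the middle half separately. These profiles stay level even at the oldest split, and so does recombination. I will use the whole chromosome.

1. I will calculate the covariance of divergence with recombination for each pair, using the same windows throughout.
2. I will plot those values against T and halve the slope to get Cov(k, r). Correlation would blur this, since its denominator grows with the spread of divergence.
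3. I will compare the change with the diversity–recombination covariances in the living grasses. If it is far larger, bigger ancestral populations are an unlikely cause.
4. I will repeat the calculation with exon density, where constraint predicts an increasingly negative covariance, and see whether exons or GC content account for the recombination trend.
5. I will get intervals by resampling identical blocks for all pairs, because pairs spanning one ancestral node are nearly duplicates.

A rising line would fit GC-biased gene conversion or more efficient positive selection, and a falling one would fit more efficient purifying selection. Neither excludes mutation rate variation. I am also assuming that recombination and gene positions are broadly conserved. Published results on this relationship are mixed, so any further chromosome gets its own plots before I treat it the same way.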